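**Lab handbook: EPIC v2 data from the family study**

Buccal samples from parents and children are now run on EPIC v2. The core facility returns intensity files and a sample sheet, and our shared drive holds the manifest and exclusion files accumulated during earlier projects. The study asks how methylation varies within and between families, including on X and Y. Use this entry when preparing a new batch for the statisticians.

Process autosomes as usual. For X and Y, take particular care over the first two steps.

1. **Count before excluding.** Map each file to the v2 manifest, allowing for its probe ID suffixes, and tally unique matches per chromosome. A long list can still miss X completely, so overall rates are no guide. The Chen 2013 polymorphic list, built for the 450K, has neither X nor Y entries. Treat zero on X as a coverage gap.

2. **Use a current v2 variant annotation that demonstrably includes X.** Otherwise, inherited variants can masquerade as familial methylation. Prefer coverage of the five terminal bases and extension site, and flag minor allele frequencies above 1%. The 450K benchmark is approximately 150–180 X probes, or 1–2%, but v2 needs its own count. Very low Y counts can be genuine. Review raw intensities for families from underrepresented populations, because databases may miss their variants.

3. **Audit cross-reactivity separately.** Files published together need not share coverage. Chen's cross-reactive list, unlike its partner, includes both sex chromosomes. Choose a list suited to v2 and repeat the tally.

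4. **Restrict Y detection and variability checks to Y carriers.** Everyone else contributes background, which can cause good probes to be rejected wholesale. Bead counts and X detection should not need splitting.

5. **Review promoters if X inactivation will be inferred.** Consider omitting repeats, where signals may be ambiguous, and cancer-testis promoters, which are usually methylated on active and inactive copies alike. Verify alignment specificity for hits in remaining repeats or the X-transposed region.

6. **Send a chromosome-level loss table with the data.** Show every step, with list versions, thresholds and actual removals, because grand totals conceal failures. Resolve unexpected zeros and near-total losses before release. If the variant list lacked X entries, tell the statisticians that X has not been screened for polymorphisms.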